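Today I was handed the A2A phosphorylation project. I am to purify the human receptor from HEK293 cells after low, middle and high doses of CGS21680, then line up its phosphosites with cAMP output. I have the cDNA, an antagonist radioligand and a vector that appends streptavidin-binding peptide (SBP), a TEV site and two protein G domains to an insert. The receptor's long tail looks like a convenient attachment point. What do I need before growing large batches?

Above all, I need each dose to mean what it means for native receptor. This vector would put 20 kDa on the cytoplasmic side, and I should then expect to need around twenty times more agonist, probably because Gs couples poorly. Tail length is no protection, and my radioligand would show normal affinity anyway.

I will therefore build protein G, protein G, TEV, SBP and receptor, in that order, keeping the native stop. A2A signals normally with this arrangement even though its N-terminus is short and has no signal peptide.

I still have to verify my own lines. Saturation binding on about three clones will give Kd and Bmax, letting me choose equally expressing untagged controls so that spare receptors cannot flatter the comparison. Then I need whole cAMP curves, because a top dose could hide a shift. I will scale up if tagged EC50 divided by untagged EC50 is about one, allowing for clonal scatter, and the plateaus agree.

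I should also measure surface expression, since immature receptor will dilute my agonist-dependent phosphopeptides.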